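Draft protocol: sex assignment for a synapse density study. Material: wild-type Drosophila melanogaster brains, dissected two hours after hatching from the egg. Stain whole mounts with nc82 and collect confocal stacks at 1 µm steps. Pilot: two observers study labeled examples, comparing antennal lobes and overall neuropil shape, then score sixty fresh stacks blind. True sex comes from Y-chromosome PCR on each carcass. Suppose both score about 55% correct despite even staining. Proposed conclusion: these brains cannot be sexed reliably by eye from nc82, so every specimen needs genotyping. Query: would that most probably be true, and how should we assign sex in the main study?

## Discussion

What stage are these animals? Two hours after hatching from the egg, they are first instar larvae. That matters, because the familiar sex differences belong to adults. Adult males have certain enlarged antennal lobe glomeruli, but those take shape during metamorphosis. The larval antennal lobe is a much smaller, simpler structure. I know of no sex difference in it that nc82 would show by eye.

Could the observers be missing something for technical reasons? Staining is even, so poor penetration is unlikely. Would finer optical steps help? They would matter for resolving single synapses, but 1 µm is adequate for gross shape. Would more training help? I doubt it, since there is probably no visible feature to learn.

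What does 55% mean? It is 33 correct out of sixty, well within chance. The uncertainty runs from roughly 42% to 68%. So I cannot exclude a faint difference. But even the upper end is useless for labeling individuals.

Could faulty PCR labels be hiding good performance? A tiny carcass gives little DNA, and a failed reaction looks female. That is a real weakness of scoring Y alone. Still, failures would need to be very common to drag accurate observers down to chance. The developmental stage explains the result more simply.

Is there an easier way to sex them? Gonad size works well in older larvae but is difficult this early. A fluorescent X chromosome from the father would mark daughters, but that changes your wild-type material.

I think the conclusion is very probably true for these newly hatched larvae. In the main study, assign sex by Y-chromosome PCR on each carcass, matched to its brain. Include an autosomal control amplicon in every reaction, so that failed samples are not scored as female.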